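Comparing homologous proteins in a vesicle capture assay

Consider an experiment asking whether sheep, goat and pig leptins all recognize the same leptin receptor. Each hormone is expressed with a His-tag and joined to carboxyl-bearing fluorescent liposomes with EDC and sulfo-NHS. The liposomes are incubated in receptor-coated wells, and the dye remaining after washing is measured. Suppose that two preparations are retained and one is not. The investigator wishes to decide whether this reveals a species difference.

The decision requires a measurement on protein that has never been coupled. In at least one system, a viral receptor-binding domain on anionic liposomes, direct coupling can abolish the signal of an active variant while a nearly identical one still binds. Comparing lysines does not rule out such an effect, and hormone comparisons warrant the same precaution.

Serially dilute the free form of the silent leptin and of one retained leptin. Apply them to receptor-coated and blocker-only wells, and detect the common His-tag. When the silent protein fails again, assess its folding, its aggregation and an independent preparation before accepting that it cannot bind. When both proteins bind, suspect the conjugation and replace it.

The first replacement to try is an identical C-terminal Avi-tag on all three hormones. Label it with BirA, remove unreacted biotin, and confirm a gel shift with neutravidin. After titrating the loading, place equal amounts on aliquots of a single streptavidin-liposome stock. Report a species difference only when the uncoupled hormones support it.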